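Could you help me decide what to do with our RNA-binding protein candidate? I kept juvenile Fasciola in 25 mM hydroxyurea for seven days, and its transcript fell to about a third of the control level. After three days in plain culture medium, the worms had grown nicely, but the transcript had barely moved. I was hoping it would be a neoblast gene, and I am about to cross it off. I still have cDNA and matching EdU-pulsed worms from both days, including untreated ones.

Keep it for now, because a neoblast transcript should behave this way. Flukes resume growing after that regimen even while dividing cells remain scarce. Count the EdU-positive nuclei and run nanos and argonaute on your cDNA, dividing each result by its same-age untreated value. If all three stay down with your candidate, advance it to in situ co-localisation. Evidence for this lack of recovery is thin, so your own counts matter. Insist on a rebound only after finding a dose and washout that demonstrably bring EdU labelling back.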